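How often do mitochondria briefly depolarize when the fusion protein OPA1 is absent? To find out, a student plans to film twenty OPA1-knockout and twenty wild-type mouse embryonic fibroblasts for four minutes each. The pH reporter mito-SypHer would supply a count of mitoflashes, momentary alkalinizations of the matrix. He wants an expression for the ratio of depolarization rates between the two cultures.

Let D be depolarizations per cell per minute and c the fraction producing a detectable flash. The flash rate is F = cD, so

D(knockout)/D(wild type) = [F(knockout)/F(wild type)] × [c(wild type)/c(knockout)].

The flash ratio therefore suffices only when c is equal. In mouse embryonic fibroblasts, OPA1 knockout takes c from nearly one to nearly zero while D barely changes. Labs' results disagree, so measure your own c. Record SypHer with the potential dye TMRM, obtain D from TMRM alone, and score a few dozen depolarizations per genotype for flashes. Report both D and c.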